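Beaded axons are the detail I remember from today's reading. Cerebellar interneurons near an injection of vector carrying the calcium indicator D3cpv glow within days, but can degenerate within two weeks, for unknown reasons. Anyone waiting the customary three weeks for good expression can miss them altogether.

I also read that yeast tolerate sorbitol alone, yet often die when mating pheromone comes with it. Again nobody knows why. Dead cells stop making reporters and can glow red, so two signalling responses look mutually exclusive. In both cases an ordinary step exceeds what the preparation can bear.

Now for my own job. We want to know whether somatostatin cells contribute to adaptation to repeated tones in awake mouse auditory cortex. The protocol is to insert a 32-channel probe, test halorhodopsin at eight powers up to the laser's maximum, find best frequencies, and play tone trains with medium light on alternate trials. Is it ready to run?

The power test is my equivalent of the three-week wait: customary, and never shown to be tolerated. Strong interneuron silencing can wipe out sound responses and leave cortex permanently bursty. As with the yeast, I could then read damage as biology. Lit and unlit trials would both sample a disturbed circuit, probably making somatostatin cells seem less important than they are. The resemblance is only in pattern, though. I have no dead cells to count, so my evidence must come from activity.

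Nobody has quantified this, bright light gives different results in different labs, and power doesn't tell me silencing strength. I need to check each mouse, so I'm revising the protocol. I'll record spontaneous activity and tone responses before any light. Then I'll give brief pulses in silence, working up from dim, and keep the first level that clearly raises spontaneous firing, accepting 25–100%. After calibration and at the close, I'll compare light-off rates, burstiness and responses with the opening record. If they've shifted persistently, a null stays unresolved.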